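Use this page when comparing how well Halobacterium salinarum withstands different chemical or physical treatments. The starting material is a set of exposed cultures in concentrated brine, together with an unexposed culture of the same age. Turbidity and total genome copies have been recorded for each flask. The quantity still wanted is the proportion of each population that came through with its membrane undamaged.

Propidium monoazide (PMA) silences DNA in damaged cells, but used directly in brine it leaves a few percent of them looking alive. Steps 2 and 5 are both essential.

1. Gently suspend pellets in 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar supports live cells, but any further salt reduction risks lysis.
2. Bring EDTA to 5 mM and wait 10 minutes, checking that live rods become spheres. This breaks up the S-layer, an apparent dye barrier. Otherwise, dead-cell suppression stalls around 6 cycles.
3. Divide the suspension and add 50 µM PMA to one portion, leaving the other to represent total DNA.
4. Hold both in darkness for 10 minutes for uptake, then under 470 nm light on ice for 40 minutes to bind the dye permanently.
5. Lyse in water and amplify approximately 580 bp. A 100 bp stretch often escapes modification, allowing only about 3 cycles of suppression.
6. Calculate ΔCt as dyed minus undyed, and intact fraction as 2^−(ΔCt − live ΔCt).
7. Require ΔCt near zero for live controls and at least 10 for killed ones, because validation extends to just one strain.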